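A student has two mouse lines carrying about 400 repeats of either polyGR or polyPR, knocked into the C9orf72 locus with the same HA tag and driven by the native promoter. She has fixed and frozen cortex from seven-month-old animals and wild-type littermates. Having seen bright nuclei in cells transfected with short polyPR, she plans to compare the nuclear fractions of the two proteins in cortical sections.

**1. Which detail should change her expectations?**

Her polyPR is long and expressed from an endogenous promoter, so the transfected cells are a poor guide. Expect cytoplasmic polyGR staining in neurons, but polyPR sections that resemble wild type. The evidence is limited, so she should pilot a few sections.

**2. If anti-HA shows nothing, will anti-PR settle whether the protein is made?**

It may well fail too. Both stains need enough accessible epitope in fixed tissue, so two negatives cannot establish absence.

**3. What should she do before measuring localization?**

She should compare transcripts by RT-qPCR, with one primer across an upstream exon junction and one in the shared tag, avoiding the repeat. Next, she should homogenize frozen cortex in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. The supernatant goes into a PR sandwich immunoassay, with wild type defining background and polyGR checking specificity. Positive lysate with blank sections means "expressed, localization unknown." She should calculate nuclear fractions only where staining exceeds wild type.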